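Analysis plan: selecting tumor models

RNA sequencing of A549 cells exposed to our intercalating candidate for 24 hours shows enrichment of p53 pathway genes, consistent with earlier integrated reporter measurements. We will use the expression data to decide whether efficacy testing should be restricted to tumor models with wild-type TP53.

Restricting the panel now could wrongly exclude responsive tumors, because nucleosome disruption can produce both signals without p53. We will first measure reporter and transcript induction in parental and matched p53-knockout cells, reporting ratios and differences against vehicle. Bleomycin, which damages DNA without displacing histones, should activate only the parental reporter. We will call the candidate's response p53-dependent only if knockout eliminates it. Otherwise, these data will not justify excluding TP53-deficient models. Findings elsewhere are mixed, so the analyst must verify the outcome in our system.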